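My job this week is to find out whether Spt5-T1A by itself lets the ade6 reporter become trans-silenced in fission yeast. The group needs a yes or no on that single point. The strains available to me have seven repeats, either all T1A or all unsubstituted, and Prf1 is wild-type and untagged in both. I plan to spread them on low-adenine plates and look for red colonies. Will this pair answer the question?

A rushed count of a few dozen colonies could give a false no, since I expect only a few percent to be silenced. Array length would worry me if I were assigning pathways with a Prf1 mutation, because shortening then acts as a third mutation and produces synergy. But I'm asking only about T1A, which gives a few percent at both seven and eighteen repeats. I'll use the existing pair, plate about 1,000 cells per strain in three replicates, and report both silenced fractions with their uncertainty.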